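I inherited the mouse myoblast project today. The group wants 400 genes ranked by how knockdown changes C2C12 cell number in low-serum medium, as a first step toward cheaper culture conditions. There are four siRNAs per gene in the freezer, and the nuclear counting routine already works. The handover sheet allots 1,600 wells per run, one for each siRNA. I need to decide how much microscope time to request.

I should pool each gene's siRNAs equally, at 20 nM total, and book two independent 400-well runs, ranking on averaged plate-normalized scores. Separate wells cost four times as much and may be no more reproducible. Any extra time goes to fresh sequences against the leaders, because repeating reagents repeats their off-target effects.

Reports on pooling conflict, and myoblasts may differ. I'll run some genes both ways, equally replicated, and switch only if singles clearly track another vendor's averaged siRNAs better.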